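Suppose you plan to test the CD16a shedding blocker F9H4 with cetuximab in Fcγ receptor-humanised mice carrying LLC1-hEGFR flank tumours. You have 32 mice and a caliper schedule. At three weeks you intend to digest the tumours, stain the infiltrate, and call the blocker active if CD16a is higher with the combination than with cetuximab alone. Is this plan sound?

It needs a blood sample and a different decision rule. In this model, F9H4 prevents the CD16a loss that cetuximab causes on blood NK cells. The same combination lowers CD16a on tumour NK cells and macrophages while inhibiting tumour growth, so your rule would fail an active blocker.

1. Assign eight mice each to isotype, cetuximab, F9H4 and the combination. The cetuximab group establishes whether there is a loss to prevent.
2. Inject 0.1 mg of each antibody intraperitoneally on days 5 and 6 after inoculation, then weekly. Keep measuring tumours, because growth is the efficacy readout.
3. On day 21, collect blood as well as tumours. This matters most, since one extra stain can reveal rescue that the tumour misses.
4. Stain for viability, CD45.2, CD3ε, NK1.1, CD49b and human CD16. Use a clone such as 3G8 if it is compatible with the blocker, because competition would look like receptor loss.
5. Calculate the percentage of NK cells positive for CD16a in each tissue. Do not substitute blood monocytes, which may have no loss to rescue.
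6. Confirm that cetuximab lowers the blood value relative to isotype, then test whether adding F9H4 prevents this. Rescue indicates systemic activity. It does not prove blocked cleavage, because staining also reflects synthesis, internalisation and which cells are present.
7. If a conclusion depends on tumour values, put blood aliquots through the tumour digestion with and without an ADAM17 inhibitor. Fix the processing if it lowers CD16a or erases rescue. Otherwise, check blocker occupancy in the tumour. The cause of the tumour loss is unsettled, and shedding should be examined before invoking internalisation or cytokines.

Go ahead once blood is on the collection sheet, and judge systemic activity by rescue on blood NK cells.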